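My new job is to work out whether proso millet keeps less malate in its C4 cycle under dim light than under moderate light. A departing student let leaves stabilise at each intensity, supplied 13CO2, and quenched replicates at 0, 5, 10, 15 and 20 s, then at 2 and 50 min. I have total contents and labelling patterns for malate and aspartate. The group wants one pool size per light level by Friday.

The quick answer would be the labelled fraction at 50 min. But what would I be counting? It would include any non-photosynthetic malate that had slowly acquired 13C, and light might affect that too. I can only call it a maximum.

Aspartate gives me a better handle, because it has the same precursor and little of it is idle. I'll verify that its unlabelled fraction, m0, decays in one phase towards zero at both intensities.

Then I'll make a separate plot for each light level, with every 0–20 s sample entered individually, aspartate m0 (%) on x and malate m0 (%) on y. The fitted intercept, a, tells me how much malate would stay unlabelled with aspartate completely labelled. So 100 − a is the active percentage, and total malate × (100 − a)/100 is Friday's number. It needs a confidence interval.

I should be careful with dim light. The regression is untested there, so I'll use the residuals to find the initial straight stretch. Reports also differ on how much malate lags, and the plateau may overstate very little. I'll check by calculating it both ways at each intensity.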